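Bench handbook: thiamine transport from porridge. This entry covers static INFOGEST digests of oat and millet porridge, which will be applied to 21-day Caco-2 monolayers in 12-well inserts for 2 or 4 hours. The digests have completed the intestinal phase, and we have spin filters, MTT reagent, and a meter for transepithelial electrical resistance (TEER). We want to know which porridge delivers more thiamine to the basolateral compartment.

1. Process a water digest identically, to distinguish digestive fluid effects from food effects.
2. Remove solids at 4,500 × g for 10 minutes at 4°C.
3. Ultrafilter at **3 kDa**, at 4,000 × g for 60 minutes at 4°C. This generally preserves the barrier at 1:10. A 10 kDa filtrate lacks intact enzymes but can still slash TEER with normal MTT, exaggerating absorption.
4. Compare thiamine before and after ultrafiltration, since bound material may be retained.
5. Sterilize at 0.22 µm and store at −80°C.
6. Dilute 1:10 in serum-free, phenol red-free DMEM. If its thiamine masks yours, revalidate the barrier in a simpler buffer. Test 1:5 before using it, because tolerance varies by food.
7. Pilot both porridges at both times, since other labs' findings are mixed. Include medium-only controls, because washing disturbs resistance.
8. Calculate normalized TEER as 100 × (treated after / treated before) / (control after / control before). Dilute further if it or viability is below 80% of control.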